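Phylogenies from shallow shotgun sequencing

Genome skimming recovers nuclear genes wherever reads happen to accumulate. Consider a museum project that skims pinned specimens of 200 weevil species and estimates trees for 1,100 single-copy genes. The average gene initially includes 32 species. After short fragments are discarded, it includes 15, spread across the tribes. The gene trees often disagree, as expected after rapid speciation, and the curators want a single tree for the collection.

The choice of summary method depends on how many species each gene lacks and which ones they are. Hybrid weighted ASTRAL discounts unreliable quartets and outperforms ASTRAL-III when 20–60% are missing at random. Near 80%, that order can reverse, even when gene trees are noisy. The reason is unknown and may involve the programs' different searches.

1. For each gene, calculate 1 − (species present / total species) after filtering. The weevil average has risen from 84% to about 93%.

2. Sort a presence table by clade. Loci confined to clades favor support-weighted ASTRID, although this is established only up to nearly half missing. Scattered gaps up to about 60% favor hybrid weighted ASTRAL, and between 60% and 80% it should be compared with ASTRAL-III.

3. For scattered gaps of roughly 80% or more, as here, run Asteroid, unweighted ASTER and ASTRAL-III. This is the most important step, and Asteroid is usually the most accurate of the three. Supply the original gene trees without collapsing weak branches. ASTRAL-III ignores supports, and adding them can arbitrarily resolve polytomies among identical sequences.

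4. Above 90% missing, add Asteroid's splits to ASTRAL-III's search. ASTRAL-III can otherwise fall far behind, even on a dataset it handled well before filtering.

5. Compare the trees and mark conflicting clades. If ASTRID serves as a further check, confirm that it imputes distances for species pairs never observed together. Its performance on such sparse data is uneven.

6. Test any borderline choice. Simulate genes on a plausible weevil tree, impose the real absences, and re-estimate trees and supports from the reduced alignments. Compare each method's Robinson–Foulds error on the same replicates.

The percentages are guides drawn from limited evidence, and more genes or newer software could alter the ranking. Whether Asteroid and unweighted ASTER beat the weighted methods has not been established.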